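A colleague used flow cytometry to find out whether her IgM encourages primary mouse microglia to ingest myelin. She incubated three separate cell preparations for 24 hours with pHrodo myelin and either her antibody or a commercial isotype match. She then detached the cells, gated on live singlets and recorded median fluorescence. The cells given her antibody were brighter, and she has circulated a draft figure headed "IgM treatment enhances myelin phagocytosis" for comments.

Every sample in this experiment received an IgM, so none shows how much myelin the cells ingest when left alone. Control IgM can reduce the 24-hour signal, possibly more in primary microglia than in BV-2 cells. Her figure could therefore reflect a dimmer control just as well as a brighter test sample, and measuring cells individually does not separate those explanations.

I would repeat the experiment in at least three preparations, adding cells given myelin and vehicle. All arms should share a preservative-free buffer and a complement source, such as 0.5% serum that has not been heat-inactivated. After subtracting background, she should calculate test/vehicle, isotype/vehicle and test/isotype per preparation, and report each with a confidence interval derived from the log ratios.

Her heading stands only if the test/vehicle interval clears 1. If test/isotype also clears 1, she can add that the effect is specific. She should not adjust the existing data by an assumed factor. Evidence for suppression rests on a single product in a single laboratory, and her own isotype/vehicle ratio will show whether it occurs here.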